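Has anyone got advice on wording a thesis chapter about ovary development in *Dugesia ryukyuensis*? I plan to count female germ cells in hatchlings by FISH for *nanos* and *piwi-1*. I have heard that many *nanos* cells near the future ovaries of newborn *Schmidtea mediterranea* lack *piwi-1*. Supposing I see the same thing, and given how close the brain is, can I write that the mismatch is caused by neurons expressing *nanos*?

No, although you can offer neurons as a candidate. In day-old sexual *S. mediterranea* stained with tyramide, around 60% of anteroventral *nanos* cells have no detectable *piwi-1*, and those cells lack *klf4l* too. The favored reading is that they are not germline, but that falls short of making them neurons. Off-target signal could give the same picture, and some could be young germ cells whose *piwi-1* is below detection.

In *Dugesia*, first find out whether there is a mismatch. Costain several hatchlings of one age, verify clear *piwi-1* in neoblasts at the same depth, and score the channels independently. To pursue your idea, add a pan-neuronal marker and a second *nanos* probe that does not overlap the first. Cells labeled by both probes and the neuronal marker would support it. Don't make *klf4l* your counting criterion, as it misses close to half of the female double positives in *S. mediterranea* hatchlings.

If the mismatch appears, use double positives as your working count and describe the rest as "unidentified *nanos*-positive cells, possibly including neurons."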